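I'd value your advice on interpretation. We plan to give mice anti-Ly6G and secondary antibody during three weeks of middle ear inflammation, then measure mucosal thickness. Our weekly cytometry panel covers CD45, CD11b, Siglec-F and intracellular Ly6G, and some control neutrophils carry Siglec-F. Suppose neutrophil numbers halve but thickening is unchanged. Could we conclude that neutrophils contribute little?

Your argument rests on one figure for a mixed population. When members respond unequally, that figure lands between them and may describe none. Biochemists meet this with the kinase Akt, which alters the few protein complexes it binds, while a measurement of all the complexes barely shifts.

Your halving could likewise mean that one kind of neutrophil has almost gone and another is intact. You would be understating the first loss and overstating the second, and might clear of blame cells that you never removed.

In mouse nasal tissue, weeks of this regimen can lower Siglec-F+ neutrophils more dependably than Siglec-F− neutrophils. The cause is unknown and results differ among labs, so for the ear I can only suspect it. Your panel can settle the matter. Split the Ly6G+ cells by Siglec-F at every harvest, and calculate each subset's depletion as 100 × (1 − mean treated count / mean time-matched control count), with a confidence interval. Unchanged thickening would count against a requirement for a subset that stayed well depleted, but would leave open the role of any that persisted.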